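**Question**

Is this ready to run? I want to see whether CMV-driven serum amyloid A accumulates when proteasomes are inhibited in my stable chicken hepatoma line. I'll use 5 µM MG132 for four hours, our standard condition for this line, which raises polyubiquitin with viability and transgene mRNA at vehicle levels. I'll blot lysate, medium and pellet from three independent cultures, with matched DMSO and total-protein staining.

**Best answer**

When an inhibitor acts on the cells that produce your readout, it can alter production as well as its intended target. Bafilomycin, for example, can wipe out a senescence stain in cells that still look senescent, probably by disabling the staining enzyme. The equivalent with MG132 is transcript loss: 50 µM for a day can lower even CMV-driven mRNA, so the protein falls severalfold in cells and medium.

That reversal needs the message to decline, and at your dose and time, in your line, it holds steady. You already have the kind of short, mild treatment that this experiment calls for. Go ahead with 5 µM for four hours, keep exposures in the linear range, and compare each fraction with its DMSO control.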